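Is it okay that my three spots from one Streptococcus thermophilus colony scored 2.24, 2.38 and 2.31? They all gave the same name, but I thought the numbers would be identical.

Yes, that is normal, and it is a good result. On the usual Bruker scale, 2.0 or above is a high confidence identification, and all three spots clear that comfortably with the same name.

The scores differ because each spot holds a slightly different amount of cells, the matrix crystallises differently, and the laser samples different positions. Even rereading one spot usually shifts the number, so a spread of 0.14 is unremarkable.

Record it as Streptococcus thermophilus, with the best score or all three as your procedure requires. There is no need to repeat it.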